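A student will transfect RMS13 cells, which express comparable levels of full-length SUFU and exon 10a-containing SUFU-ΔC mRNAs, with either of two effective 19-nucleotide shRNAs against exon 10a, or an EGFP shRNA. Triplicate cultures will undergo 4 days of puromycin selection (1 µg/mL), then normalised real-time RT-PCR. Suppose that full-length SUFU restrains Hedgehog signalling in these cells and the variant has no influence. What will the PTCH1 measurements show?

I first want to know what else these hairpins could cut, because losing full-length SUFU would release GLI activity and raise PTCH1. Both isoforms come from one gene, but exon 10a is absent from the mature full-length message. It is present in the shared precursor, yet shRNA-guided cleavage acts mainly on spliced RNA in the cytoplasm. Mammalian cells also lack the RNA-dependent amplification that spreads silencing along a transcript in worms. Substantial loss of full-length SUFU would therefore need an accidental sequence match, which is unlikely for both hairpins. An isoform-specific PCR on the same cDNA would readily confirm that it is spared.

Next I consider the hairpins as foreign RNA. They can compete for microRNA machinery, repress unintended targets through their seed sequences, or provoke an innate response. Stems of 19 nucleotides are poor triggers of the classic long double-stranded RNA response, and the EGFP hairpin shares the general burden. A seed effect is possible, but I would expect it to differ between the two sequences.

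Then I come to transfection and puromycin. Both stress cells, and puromycin can stabilise transcripts subject to nonsense-mediated decay by inhibiting translation. After four days, though, I am measuring survivors that inactivate the drug, and all groups have had the same treatment. To create a difference, selection would have to affect the exon 10a cultures differently, and removing an inactive variant gives me no reason to expect that.

I expect PTCH1 mRNA to be essentially unchanged with either exon 10a shRNA, at a normalised ratio of about one relative to the EGFP control. SUFU-ΔC mRNA should fall, while full-length SUFU remains and continues to restrain signalling. Comparable starting mRNA levels do not alter this, because the transcripts being removed contribute none of the repression.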